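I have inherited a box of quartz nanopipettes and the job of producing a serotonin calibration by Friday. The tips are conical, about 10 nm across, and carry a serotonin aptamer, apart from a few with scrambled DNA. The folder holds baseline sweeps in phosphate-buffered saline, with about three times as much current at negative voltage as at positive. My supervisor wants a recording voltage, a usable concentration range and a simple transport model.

My instinct is to record where the current is biggest, but I need to think about where binding will change it most.

The serotonin aptamer expands when it binds. Spreading out its charge weakens rectification, so the large current shrinks and the small one grows. A looser layer should also let ions move faster, which increases both. The two effects therefore oppose each other on the large branch and reinforce each other on the small one. At negative bias I could spend all week getting flat lines from good sensors. I will calibrate on the small branch.

First, I will check that voltage means the inner electrode relative to the bath, and compute r = log10(|I(+0.5 V)|/|I(−0.5 V)|). A threefold asymmetry gives about −0.5, as expected after coating, so my readout is +0.5 V.

Second, I will confirm that our tethered construct expands. On a quartz crystal microbalance I would expect binding to lower the frequency, whereas a rise would suggest contraction and water loss.

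Third, I will check the tip sizes. The layer is about 5 nm thick and moves only about 1 nm, so I want a radius near 5 nm. An opening 20 nm wide might show nothing.

Fourth, I will save full sweeps at every concentration and plot (I − I0)/I0 at +0.5 V, with I0 measured in buffer. I expect an increase. My dilutions must reach far below the solution dissociation constant, since saturation can come early, and I will not force an equilibrium isotherm through them.

Fifth, I will model a charged, permeable layer whose thickness goes from h0 to h, with charge density ρ = ρ0·h0/h and diffusivity D = D0·h/h0. Charge alone would underpredict the signal. The diffusivity rule is an assumption, so I will claim only qualitative agreement.

Finally, I will check that serotonin makes r less negative, barely moves the negative branch and leaves the scrambled tips unchanged.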